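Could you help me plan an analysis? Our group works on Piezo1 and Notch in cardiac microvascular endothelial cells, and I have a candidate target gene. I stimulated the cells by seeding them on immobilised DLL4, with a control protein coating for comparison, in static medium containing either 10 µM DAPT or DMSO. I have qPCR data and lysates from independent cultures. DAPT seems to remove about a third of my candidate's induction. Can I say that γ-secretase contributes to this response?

Most people would start by comparing induction with and without DAPT, and here that is the right approach.

That comparison becomes ambiguous when the stimulus is the Piezo1 agonist Yoda1. DAPT at 10 µM can reduce Yoda1-evoked calcium entry by roughly 30%, so a response could shrink without any involvement of Notch. Those experiments need calcium recordings with the inhibitor present and corroboration with the ADAM10 inhibitor GI254023X. Your stimulus is DLL4, which engages Notch directly. There is no Yoda1-evoked calcium entry to weaken, so proceed as usual.

1. Normalise the qPCR data to stable reference genes. Express all four groups relative to the control coating with DMSO from the same culture.

2. Confirm that DLL4 induced HES1 and HEY1 and that DAPT suppressed them. Blot your lysates for cleaved Notch1, again normalising to the shared control, since DAPT can push the basal band close to background.

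3. For your candidate, calculate induction on a linear scale as expression on DLL4 minus expression on the control coating. Do this separately for DMSO and DAPT.

4. Calculate the fraction lost as 1 − (induction with DAPT / induction with DMSO). Report the mean and confidence interval, using independent cultures as replicates.

5. If the reduction is reproducible and the positive controls behaved, report that ligand-driven induction is partly DAPT-sensitive, which supports a contribution from γ-secretase-dependent Notch signalling.

If you later want to name Notch1 as the receptor responsible, add a NOTCH1 knockdown, because γ-secretase has other substrates. Your present question can be answered with the samples you have.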